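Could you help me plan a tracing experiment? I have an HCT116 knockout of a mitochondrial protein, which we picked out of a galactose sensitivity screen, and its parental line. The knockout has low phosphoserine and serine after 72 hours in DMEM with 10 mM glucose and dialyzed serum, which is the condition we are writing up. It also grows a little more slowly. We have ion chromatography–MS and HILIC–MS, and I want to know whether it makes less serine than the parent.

Use ordinary labeling of the growth sugar, replacing the glucose in your medium with [U-¹³C₆]glucose at the same concentration.

Tracer choice becomes difficult when a defect has to be studied in cells growing on galactose. Their usual nutrients label 3-phosphoglycerate (3-PG) poorly, and prolonged glucose could erase the phenotype, which is the reason for spiking in glucose for only minutes. Your phenotype is present in 10 mM glucose. The tracer is thus the sugar your cells already use, and you can label for hours without changing their carbon source.

1. Grow both lines in your usual medium for 72 hours. Seed the knockout a little more densely so that cell numbers match at harvest.
2. Prepare glucose-free DMEM with 10 mM [U-¹³C₆]glucose, keeping the dialyzed serum and all other components the same. Warm and equilibrate it beforehand.
3. Rinse the cells quickly and add the labeled medium, treating both lines identically.
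4. Quench separate wells over a time course, such as 15 minutes, 1 hour, 4 hours and 8 hours, with at least three replicates each. Phosphoserine usually labels sooner than serine, so you need both early and late points.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Apply natural-abundance correction and calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
7. Check that 3-PG is well labeled in both lines. If the lines differ, divide product fractions by the 3-PG fraction as an approximate correction.
8. Measure pool sizes in parallel wells and normalize them to cell number. Compare labeled amounts as well as fractions, since a small pool can label quickly despite low synthesis.

Similar precursor labeling with slower accumulation of labeled phosphoserine and serine would support reduced synthesis downstream of 3-PG. If labeled serine appears just as fast in the knockout, examine uptake, export and consumption next.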